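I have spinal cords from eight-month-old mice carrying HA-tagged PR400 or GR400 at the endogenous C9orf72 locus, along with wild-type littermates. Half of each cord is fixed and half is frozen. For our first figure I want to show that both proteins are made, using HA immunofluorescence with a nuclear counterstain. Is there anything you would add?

Base that figure on the frozen halves. Long, endogenously expressed polyPR may look like wild type with both anti-HA and anti-PR, however well polyGR stains, because both antibodies need accessible epitope.

Compare transcripts by RT-qPCR from a shared upstream exon junction into HA. Then homogenize tissue in RIPA with 2% SDS, sonicate, clear it (13,000g, 20 minutes, room temperature), and run a sandwich immunoassay for each repeat across all three genotypes. If PR is specifically detected there but neither stain shows it, report expression and leave its location open.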